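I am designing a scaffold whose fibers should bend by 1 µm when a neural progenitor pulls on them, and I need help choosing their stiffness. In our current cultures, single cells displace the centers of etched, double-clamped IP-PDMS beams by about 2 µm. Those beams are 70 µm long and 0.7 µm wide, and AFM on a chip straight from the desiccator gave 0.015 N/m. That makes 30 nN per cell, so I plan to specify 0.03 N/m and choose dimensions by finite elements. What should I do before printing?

A deflection recorded in culture reflects the beam's wet stiffness, which for slender IP-PDMS can be around a sixth of its dry stiffness. Your cells may therefore pull with only 5 nN, making your target about 0.005 N/m in medium. Fibers that really had 0.03 N/m there would move less than 0.2 µm. Treat these figures as provisional, since the factor is known for only one geometry and process.

First, establish the force. Turn the existing chip on its side in liquid and use a calibrated tipless cantilever of roughly 0.001–0.007 N/m. Press slowly on rigid substrate, then across a beam's width at midspan. Divide the first slope by the second to get S, and calculate k = k_c/[(S − 1)cos²θ] from the cantilever's stiffness k_c and tilt θ. Confirm linearity to 2 µm and stability in warm medium, where two days should make little difference. Your target is then 2k.

Next, print trial fibers and calibrate them submerged too. They may be several times stiffer than finite elements without prestress predict, so let the wet measurements, unscaled by any such model, decide the final dimensions.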